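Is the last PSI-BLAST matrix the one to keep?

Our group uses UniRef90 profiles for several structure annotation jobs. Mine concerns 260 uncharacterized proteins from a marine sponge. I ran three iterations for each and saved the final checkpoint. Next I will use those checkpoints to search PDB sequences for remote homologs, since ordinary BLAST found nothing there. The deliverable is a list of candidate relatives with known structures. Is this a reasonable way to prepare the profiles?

Yes, carry on with the final checkpoint.

There is a similar-looking job where I would answer differently. When profiles feed a network that assigns secondary structure to each residue, distant relatives picked up in later iterations can dilute information about the query's own local structure. Concatenating raw log-odds from rounds 1 and 2 may then beat the third profile by a point or two. Reports disagree on how widely that holds, so people training such networks should test it on their own validation data.

Your deliverable is a list of remote homologs. A relative with a shifted helix boundary or a different loop is still a correct answer for you, and the diversity gathered through iteration is what helps you find it. Stopping early could sacrifice that sensitivity.

The ordinary procedure applies:

1. Build each profile with three iterations against UniRef90, using a conventional inclusion threshold such as `-inclusion_ethresh 0.001` and room for thousands of hits.
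2. Save the checkpoint with `-out_pssm`. Check that you included `-save_pssm_after_last_round` if you want the third round's hits reflected in it.
3. Look through the hit lists for drift into unrelated families. Warning signs include the original strong matches falling away, or a flood of matches confined to coiled coils or low-complexity regions. Mask the offending region or tighten the threshold and rerun those queries.
4. Search the PDB sequence database with `-in_pssm`, supplying the checkpoint unchanged.
5. Rank candidates by E-value and inspect alignment coverage, favoring matches that span a plausible domain.
6. Support borderline candidates with a reciprocal search or an independent profile HMM search, and report unresolved proteins as unassigned.

To confirm that three iterations give enough sensitivity, put a few proteins with known distant structural relatives through the same pipeline and see whether those relatives come back.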